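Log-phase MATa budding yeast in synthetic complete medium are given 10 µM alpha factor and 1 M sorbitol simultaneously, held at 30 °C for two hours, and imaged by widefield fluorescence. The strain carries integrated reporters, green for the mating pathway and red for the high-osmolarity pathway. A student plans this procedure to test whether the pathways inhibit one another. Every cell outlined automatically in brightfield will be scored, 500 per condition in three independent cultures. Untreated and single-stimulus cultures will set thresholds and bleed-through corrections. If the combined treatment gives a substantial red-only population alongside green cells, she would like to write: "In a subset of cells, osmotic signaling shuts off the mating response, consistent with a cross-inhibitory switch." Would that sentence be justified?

The sentence requires that red-only cells are alive, could have responded to pheromone, and were stopped by osmotic signaling. Bleed-through and threshold placement are covered by the controls, and 500 cells in each of three cultures is ample to detect a substantial population. Integrated reporters exclude plasmid loss, and 10 µM alpha factor should be saturating, with the pheromone-only culture showing whether it lasts.

Reading color as pathway activity, however, works for healthy cells, and brightfield outlining also accepts dead ones. Dead yeast can become autofluorescent enough to cross a red threshold while making no green reporter. A cell that expressed some red and then died could look the same. High pheromone doses can kill some cells as they remodel their walls, and here that remodeling follows an abrupt osmotic shock. Sorbitol might protect against lysis, but survival under the combination is unmeasured. Single-stimulus cultures cannot reveal death specific to both treatments, and replicates would simply reproduce it. This alone could create the predicted population.

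Living cells could also mislead. Those past Start respond poorly to pheromone until they return to G1. Two hours normally allows that, but 1 M sorbitol temporarily slows both the cell cycle and protein synthesis. Late arrivals could therefore be red but not yet green, without any switch between the pathways. The pheromone-only culture lacks this delay, and a single image cannot distinguish late from off.

The sentence would therefore not be justified by this procedure. She should add a spectrally separate viability dye to every condition, reporting and excluding dead cells, and follow the doubly treated cells by time-lapse beyond two hours. If living red cells reach G1 and remain without green while their neighbors respond, she could then describe the result as consistent with a cross-inhibitory switch.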